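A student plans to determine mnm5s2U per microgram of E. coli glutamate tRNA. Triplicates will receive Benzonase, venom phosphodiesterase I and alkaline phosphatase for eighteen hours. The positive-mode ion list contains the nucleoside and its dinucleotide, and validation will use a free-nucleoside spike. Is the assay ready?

The products have been listed in advance, although active enzymes will meet an uncommon substrate. Enzymes can perform unplanned chemistry, generating relatives of the expected molecule. A kinase supplied to phosphorylate a peptide for crystallography, for example, probably sometimes modifies the adjoining linker as well. Here, any unlisted relative would be subtracted from the apparent mnm5s2U content.

The assay is therefore not ready, for this digestion can produce an unidentified form 154 Da heavier, even with almost no dinucleotide left. Add m/z 458.1 ± 0.2 at all retention times, and confirm it by isotopes, base fragments and an enzyme-only blank. Validate with a known amount of modified oligonucleotide, since a free spike bypasses cleavage. If the new form is substantial and uncalibrated, report the nucleoside as a lower bound.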